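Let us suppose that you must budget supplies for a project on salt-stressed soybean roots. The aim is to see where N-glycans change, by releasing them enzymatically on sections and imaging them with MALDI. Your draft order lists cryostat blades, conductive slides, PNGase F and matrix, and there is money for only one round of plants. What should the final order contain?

Put formalin fixation and paraffin embedding in the budget first. Soybean nodules prepared that way show dozens of glycans, while fresh-frozen ones show none we can identify. My own suspicion is that unfixed glycoproteins wash away. Also buy acidic retrieval buffer and PNGase H+, and dry the slides straight from retrieval, skipping the water exchange. That combination finds more glycan types than routine PNGase F digestion. Roots could respond otherwise, and labs get differing results, so fund a small matched frozen-versus-paraffin pilot and cost the main experiment as paraffin.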